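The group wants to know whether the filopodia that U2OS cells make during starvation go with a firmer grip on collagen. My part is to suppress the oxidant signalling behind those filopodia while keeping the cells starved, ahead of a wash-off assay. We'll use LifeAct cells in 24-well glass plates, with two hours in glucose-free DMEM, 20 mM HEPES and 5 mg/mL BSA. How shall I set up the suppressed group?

"Suppress oxidant signalling" doesn't say which molecule has to go. That matters, because scavenged molecules become something else. If I pick a reagent that transforms a weak messenger into an effective one, I'll have stimulated the group that I've labelled as blocked.

So I should list inputs and outputs. Starved cells probably put out superoxide, which has trouble getting back through the membrane. A dismutase mimic takes that in and gives out H₂O₂, which passes inside and promotes filopodia. A general antioxidant off the shelf might do exactly this. If adhesion then held steady or rose, we'd decide that it had nothing to do with filopodia, without ever having reduced them.

That rules out propyl gallate, which at 20 µM pushes the starved count higher still, probably by this route. I'd distrust Tempol too, although that's only an inference. I'll rinse twice and starve with 60 µg/mL catalase, whose outputs are water and oxygen, alongside wells with heat-inactivated enzyme.

Before any wash-off, I'll count filopodia on a pilot plate. Catalase should bring starved cells well down towards the fed number, and two hours of 0.2 mM H₂O₂ in complete medium should imitate starvation. I'll also include starved wells with propyl gallate, with and without catalase, to confirm that its enhancement depends on the same external peroxide.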